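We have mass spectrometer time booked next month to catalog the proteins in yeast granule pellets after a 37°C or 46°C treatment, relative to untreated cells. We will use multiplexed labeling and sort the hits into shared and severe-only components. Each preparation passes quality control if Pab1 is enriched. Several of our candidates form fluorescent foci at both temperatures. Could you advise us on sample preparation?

Add a crosslinked arm for every condition, including untreated cells. Between stress and lysis, apply 1% formaldehyde for one hour on ice, quench with 0.1 M glycine and wash. Reverse the crosslinks by heating before digestion. Otherwise, loosely held components of 37°C granules may dissolve away and land on your severe-only list, even in preparations that pass the Pab1 check. Score fixed pellets against fixed untreated pellets, and treat hits seen only after fixation as candidate labile components. This recovery is unproven across the proteome, so confirm those hits by imaging.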